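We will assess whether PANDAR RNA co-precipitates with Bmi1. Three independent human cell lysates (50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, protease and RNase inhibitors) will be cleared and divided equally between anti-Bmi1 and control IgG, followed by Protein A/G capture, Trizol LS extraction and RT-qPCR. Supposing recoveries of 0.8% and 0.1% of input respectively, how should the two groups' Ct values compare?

Control IgG measures background on antibody and beads, but brings down no Bmi1 complexes, which might bind many long RNAs. Such stickiness would matter to a claim that Bmi1 selects PANDAR over other transcripts. Here we are asking only whether PANDAR co-precipitates, and the Ct difference follows from the amounts recovered, however the RNA is held.

Recoveries of 0.8% and 0.1% differ eightfold. With equal fractions assayed and near-doubling each cycle, the anti-Bmi1 Ct should be about three cycles lower than the IgG Ct. They should lie about seven and ten cycles, respectively, above input adjusted to 100%. A consistent gap across the three lysates will be read as PANDAR co-precipitating with Bmi1.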